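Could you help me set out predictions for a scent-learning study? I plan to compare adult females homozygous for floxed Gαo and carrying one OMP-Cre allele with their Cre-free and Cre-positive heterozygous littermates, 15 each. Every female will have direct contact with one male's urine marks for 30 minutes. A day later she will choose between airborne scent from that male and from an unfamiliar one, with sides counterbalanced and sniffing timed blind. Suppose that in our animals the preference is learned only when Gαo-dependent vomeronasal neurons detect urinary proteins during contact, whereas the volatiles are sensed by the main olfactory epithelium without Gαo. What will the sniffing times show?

I start with what sniffing time measures, which is how strongly each airborne scent draws investigation on the test day. Under your assumption, all the females can smell both scents, but only those with working Gαo-dependent vomeronasal neurons can attach attraction to one during contact. OMP-Cre acts in mature neurons of both epithelia, but deletion in the main epithelium should not matter if volatile detection there needs no Gαo. The usual OMP-Cre allele also replaces one copy of OMP, an effect I expect to be small and which your Cre-positive heterozygotes cover.

Next I ask what a female would do with no learned attraction at all. She might still remember the volatiles and investigate the new male more, because novelty also drives sniffing. To produce a clear reversal in the mutants, that habituation would have to remain strong a day after a single exposure to urine marks. I think a slight lean is possible and a large one less likely. Either would widen the gap from the controls, so it would not conceal the deficit.

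I also wonder whether the two males smell different enough. Males of one inbred strain have very similar urinary profiles, which could weaken the preference in every group, while a more attractive donor could bias all groups. Using genetically distinct males, each serving equally often as the contacted donor, deals with both points, and nothing you describe suggests a problem here.

I therefore predict that Cre-free females and Cre-positive heterozygotes will both sniff the previously contacted male's scent longer, to a similar degree, since one functional Gαo copy should suffice. The homozygous Cre-positive females should still investigate both scents but divide their time about equally, with at most a modest lean towards the unfamiliar male. The informative result is their lower share of time at the contacted male's scent compared with both control groups.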